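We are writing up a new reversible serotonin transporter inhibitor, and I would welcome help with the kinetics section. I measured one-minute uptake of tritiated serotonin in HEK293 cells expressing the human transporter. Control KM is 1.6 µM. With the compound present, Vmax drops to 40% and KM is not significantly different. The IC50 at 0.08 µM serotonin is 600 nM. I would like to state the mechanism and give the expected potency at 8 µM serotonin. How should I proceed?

Measure the IC50 at 8 µM before naming a mechanism. Your data invite the label "pure noncompetitive", but KM intervals from inhibited uptake can be wide enough to conceal a real decrease. The resting transporter faces outward, whereas serotonin makes it accumulate facing inward, because the potassium-bound return is slowest. A compound preferring that state could be roughly three times as potent at 8 µM.

1. Run complete inhibition curves side by side at 0.08, 1.6 and 8 µM serotonin. This matters most. Confirm that uptake is linear, and use the preincubation from your saturation assays, since prior serotonin exposure may alter the shift.

2. Calculate R = IC50(0.08 µM)/IC50(8 µM) with a confidence interval. Expect about 0.2 for competitive, 1 for pure noncompetitive and about 20 for uncompetitive inhibition. Values in between suggest mixed binding.

3. Fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]). These are apparent constants for the resting and saturated transporter. You would need a cycle model to turn them into state affinities.

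4. Revisit your saturation fits. KM relative to control should be f + (1 − f)Kiu/Kic, and your remaining Vmax fraction f is 0.4. If Kiu/Kic were 0.25, that would give 0.55. An interval covering both the prediction and 1 decides nothing. If it excludes the prediction, look at equilibration and protocol differences.

5. Compare radioligand displacement in sodium and potassium buffers. In potassium, an outward-preferring compound should weaken markedly, a mixed one may barely move, and an uncompetitive one should strengthen.

6. Plot reciprocal radioligand binding against inhibitor at several serotonin concentrations. Parallel lines indicate mutually exclusive binding, which is possible even with uncompetitive transport inhibition.

The expected shifts rest on very few compounds plus modeling, so rely on your own curves. If you must submit now, write "apparently noncompetitive" and say that IC50 may be severalfold lower at high serotonin.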